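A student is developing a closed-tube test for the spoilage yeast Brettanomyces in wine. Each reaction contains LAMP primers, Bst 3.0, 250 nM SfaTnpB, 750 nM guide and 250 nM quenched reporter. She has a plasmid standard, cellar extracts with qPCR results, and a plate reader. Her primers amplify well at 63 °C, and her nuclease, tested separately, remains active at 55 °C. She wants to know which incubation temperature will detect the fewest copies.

Start from what makes the light. Until reporter runs low,

signal above blank ∝ ∫ k(T) × E(t) dt,

where E is functional, target-bound nuclease and k is its cleavage rate in the complete mix. Each enzyme turns over many reporters, so amplicon below gel visibility can suffice. Once target exceeds the available nuclease, further amplification cannot raise E, whereas lost activity always costs signal. The optimum can therefore fall below LAMP's customary range. Primers and polymerase can also lower k, making the stand-alone 55 °C merely an upper bound.

The procedure follows. She should scan 42–54 °C in two-degree steps with about 1,000 copies, subtracting matched blanks. Next she should measure cleavage on fixed, heat-inactivated amplicon with and without primers and polymerase, diluting whichever inhibits. She then repeats the cooler settings with serially diluted template and takes the one that reliably detects the least in 40 minutes with clean blanks. Cellar extracts and related yeasts, compared with qPCR, check specificity.

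The likely answer is 46–48 °C, but that rests on few targets and needs her own measurement.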